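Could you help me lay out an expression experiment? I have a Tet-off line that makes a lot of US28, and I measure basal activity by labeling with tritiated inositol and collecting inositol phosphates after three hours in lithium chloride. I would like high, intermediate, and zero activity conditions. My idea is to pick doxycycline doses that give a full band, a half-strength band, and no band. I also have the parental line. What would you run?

Pick your conditions from a signaling curve, because those three bands could all give substantial activity. US28 acts as if it has many spare receptors even without agonist. Halving it may barely change your reading, cutting it tenfold should leave around half, and an invisible band does not mean silence.

1. Test zero and 1–1000 pg/ml doxycycline, adding doses where protein drops steeply, possibly at 10–100 pg/ml.
2. Blot matched wells, using several exposures and serially diluted lysate to quantify weak bands.
3. Normalize inositol phosphate counts to total incorporated label. Take background from the parental line, since repressed cells can leak enough receptor to signal.
4. Calculate (treated − background)/(untreated − background), plot it against the protein fraction, and interpolate your intermediate condition. Start looking near 10% protein.
5. Use parental or knockout cells for zero activity.
6. Run a lithium time course to see whether substrate depletion flattens your highest readings.

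The evidence behind these estimates is slim, so let your own clone set the final doses.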